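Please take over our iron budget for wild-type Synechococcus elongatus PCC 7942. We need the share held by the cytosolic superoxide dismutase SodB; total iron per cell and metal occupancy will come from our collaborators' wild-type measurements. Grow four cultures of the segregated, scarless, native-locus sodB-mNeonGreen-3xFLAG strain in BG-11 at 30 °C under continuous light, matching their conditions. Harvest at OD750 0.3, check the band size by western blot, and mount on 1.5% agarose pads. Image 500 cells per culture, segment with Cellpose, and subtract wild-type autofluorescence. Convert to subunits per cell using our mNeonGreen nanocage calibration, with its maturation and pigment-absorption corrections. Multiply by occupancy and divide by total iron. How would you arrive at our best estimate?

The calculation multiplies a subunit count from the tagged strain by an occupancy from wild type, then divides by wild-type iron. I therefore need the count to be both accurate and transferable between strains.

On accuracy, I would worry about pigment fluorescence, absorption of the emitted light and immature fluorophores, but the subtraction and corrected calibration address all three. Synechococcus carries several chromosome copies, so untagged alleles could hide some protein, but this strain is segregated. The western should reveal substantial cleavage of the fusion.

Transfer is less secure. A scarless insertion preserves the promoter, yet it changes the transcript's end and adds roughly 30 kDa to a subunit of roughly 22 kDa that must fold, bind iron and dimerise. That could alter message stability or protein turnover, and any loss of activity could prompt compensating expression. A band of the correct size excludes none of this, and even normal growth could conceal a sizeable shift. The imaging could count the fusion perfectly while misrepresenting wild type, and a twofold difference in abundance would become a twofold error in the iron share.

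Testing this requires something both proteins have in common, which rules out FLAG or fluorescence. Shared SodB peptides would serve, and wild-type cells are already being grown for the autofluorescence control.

Which way should I expect that comparison to fall? Native SodB is probably long-lived and removed mostly by growth, so a tag can hardly extend its lifetime but can readily shorten it. Disturbed folding would lower the level too, and feedback would more likely offset a loss than overshoot it. Even slow degradation, with a half-life of one doubling time, would leave about half as much protein. The likely error is therefore an undercount of wild-type SodB and its iron.

I would keep the imaging and add mass spectrometry of shared peptides in four matched cultures of each strain, normalised to total protein. My best estimate is the imaged count multiplied by the wild-type-to-tagged ratio and by occupancy, divided by total iron. Until that ratio is measured, I would report the uncorrected share as probably too low.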